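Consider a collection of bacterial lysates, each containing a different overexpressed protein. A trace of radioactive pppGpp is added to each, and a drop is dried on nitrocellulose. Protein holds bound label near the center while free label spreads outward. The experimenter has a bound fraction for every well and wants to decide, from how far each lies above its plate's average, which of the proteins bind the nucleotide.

Each spot's signal comes from the overexpressed protein together with host proteins, including those whose GTP sites accept pppGpp. With trace probe, the fraction bound is f = S/(1 + S), where S sums [protein]/Kd over all binders.

The score is Z = (f − plate mean)/plate standard deviation. Wells overexpressing GTP-binding proteins can raise both the mean and the deviation, pushing a real binder below the cutoff.

Unlabeled GTP divides each shared site's contribution to S by 1 + [GTP]/Kd(GTP). At 100 µM, a site with a GTP Kd of 1 µM contributes about a hundredth as much, while a selective site barely changes. A selective binder's Z can thus rise without any stronger binding.

It follows that GTP must be applied to the whole library, because the wells that benefit may not yet be hits. Real targets that bind both nucleotides lose signal, so a full pass without GTP is also needed. Score the passes separately, accept Z above 2.5 in either, and confirm with purified protein.

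This explanation is plausible but has not been tested separately. Check whether GTP narrows your plates' raw distributions.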